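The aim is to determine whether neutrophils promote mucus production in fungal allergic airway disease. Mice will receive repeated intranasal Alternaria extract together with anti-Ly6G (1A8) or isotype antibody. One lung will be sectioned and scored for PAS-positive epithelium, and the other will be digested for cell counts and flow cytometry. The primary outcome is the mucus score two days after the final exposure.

Confirming neutrophil loss will not suffice for attribution, because eosinophils in allergic lungs can express Ly6G and be depleted too. The extent varies by model, so we will measure their Ly6G in allergen-exposed isotype mice against a fluorescence-minus-one control.

The deciding measurement will be eosinophils per lung. Both granulocyte populations will be gated without Ly6G and verified on cytospins, with eosinophils defined as CD11b-positive, Siglec-F-positive, CD11c-low and high in side scatter. For eosinophils, neutrophils and CD4 T cells, we will report percent loss as 100 × (1 − treated count / isotype count).

A fall in eosinophils will trigger an anti-CCR3 experiment with its own isotype control. That treatment must spare neutrophils and remove eosinophils at least as thoroughly as 1A8.

Reduced mucus after 1A8 will support a neutrophil role if eosinophils are preserved or anti-CCR3 leaves mucus unchanged. If both antibodies reduce mucus, the role will be reported as unresolved, pending 1A8 treatment of eosinophil-deficient mice. If neither does, we will examine CD4 T cells and IL-13.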